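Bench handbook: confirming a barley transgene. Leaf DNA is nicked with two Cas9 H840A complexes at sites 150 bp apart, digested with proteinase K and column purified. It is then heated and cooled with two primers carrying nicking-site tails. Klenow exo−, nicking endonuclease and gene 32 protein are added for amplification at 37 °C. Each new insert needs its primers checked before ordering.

1. Check whether Cas9 is present during copying. Bound Cas9 apparently stops first-round strands short, so a primer's 3′ overhang beyond the protospacer then needs its own Tm above 50 °C. Here, digestion and purification have removed it.
2. Calculate Tm over each primer's whole target-binding region as usual, because Klenow can copy through the opposite protospacer and supply the complete binding site. Omit the tail, which is initially unpaired.
3. Order pairs that pass the ordinary checks. Extra overhang is unnecessary because there is no roadblock to compensate for.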